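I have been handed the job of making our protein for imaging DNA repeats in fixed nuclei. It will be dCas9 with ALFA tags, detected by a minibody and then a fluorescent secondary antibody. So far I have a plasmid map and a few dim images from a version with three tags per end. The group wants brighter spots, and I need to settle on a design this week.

My instinct is to leave the arrays small so that dCas9 keeps working, but that would cost me about half the light. With this antibody stack, signal scales roughly with copies from three up to twelve, so I will put six on each end. I should resist going to twelve on each, where labelling fades and background rises. Nor can I substitute short linkers for copies, as they make no detectable difference. Since support for this is narrow, I will check for the doubling against our old protein at equal concentration.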